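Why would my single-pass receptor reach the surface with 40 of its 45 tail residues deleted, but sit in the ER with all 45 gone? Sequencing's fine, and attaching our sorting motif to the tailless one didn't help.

My best bet is that those last five residues are part of the membrane anchor. The cytoplasmic edge of a transmembrane helix usually carries lysines or arginines that fix its position and orientation. Without them, the helix can sit badly or even slip into the ER lumen, and quality control retains the protein. Annotated boundaries are also approximate, so you may have trimmed the helix itself. A sorting motif wouldn't repair either defect, so its failure tells you little about the motif.

The practical fix is to use the version with five tail residues as your tailless backbone. Attach the motif after a short glycine-serine linker and compare it with an identical construct carrying an inactive motif. Keep roughly the native distance from the membrane if you can, since many sorting signals need room to reach their adaptors, and leave the motif at the very end if it needs a free C terminus.

The other reasonable possibility is that the five residues supply an ER export signal. They might even do so by accident, because a C-terminal valine or hydrophobic pair can promote export. Look at the stub first, as a basic cluster favors the anchoring explanation. To test it, substitute an unrelated stub with similar charge, alongside a neutral one of equal length. Rescue by only the charged stub points to anchoring, whereas a need for the native residues suggests an export signal or a contact with a partner subunit. You can also restore just the first native lysine or arginine, though one may not be enough in your receptor. Test these with and without the motif, since ER exit may need both the charge and the motif. Avoid lysines at the third and fourth or fifth positions from the end, which can create an ER retrieval signal, and check your existing motif fusion for that too.

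Compare the constructs by staining unpermeabilized cells, plus Endo H digestion if the receptor is glycosylated. Finding the tailless protein in the medium or a carbonate supernatant would support failed anchoring.

Should the rebuilt fusion still stick, move the motif onto a reporter such as CD8 alpha or Tac, keeping that protein's own juxtamembrane residues.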